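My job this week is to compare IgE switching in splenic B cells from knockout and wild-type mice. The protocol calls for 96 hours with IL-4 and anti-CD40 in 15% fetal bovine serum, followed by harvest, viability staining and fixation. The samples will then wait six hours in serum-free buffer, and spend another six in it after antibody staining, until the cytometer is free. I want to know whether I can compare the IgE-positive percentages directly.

Those two waits deserve a moment's thought. When these cells are alive and responding to IL-4 and anti-CD40, two 6-hour stretches without serum reduce switching to IgE, because serum provides glucocorticoid activity. IgG1 hardly changes, so it wouldn't warn me. If the waits fell during culture, I would add 2% B-27 to each, or 100 ng/mL corticosterone or dexamethasone if I had to avoid protein.

But where do they actually fall? The cells have serum for all 96 hours, and both waits come after fixation. A fixed cell can't respond to a hormone or change its antibody class. Whatever fraction has switched by harvest is already set when the tubes go into buffer.

That leaves nothing for a supplement to restore, and no reason to add a comparison with and without serum. I'll stain both genotypes alike and gate on single B cells that were alive before fixation. Then I'll compare their IgE-positive percentages as usual, following the protocol as written.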